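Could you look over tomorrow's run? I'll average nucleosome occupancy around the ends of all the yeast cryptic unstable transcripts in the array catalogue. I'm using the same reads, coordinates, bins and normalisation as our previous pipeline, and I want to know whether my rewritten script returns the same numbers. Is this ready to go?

A mean over an inherited list can make a subgroup's trait look like a mild property of every member. This catalogue is a case in point: entries that aren't confirmed as accumulating in rrp6Δ cells account for most of its shallow 3′ dip. You may well see that dip tomorrow.

It misleads only when someone reads the curve as a description of the transcript class, however. You are asking whether two programs agree on identical inputs. Each doubtful entry goes into both calculations, so it can't make two equivalent calculations disagree.

Run it on the complete list. Subtract the old output from the new, bin by bin, and look for agreement to within rounding error.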